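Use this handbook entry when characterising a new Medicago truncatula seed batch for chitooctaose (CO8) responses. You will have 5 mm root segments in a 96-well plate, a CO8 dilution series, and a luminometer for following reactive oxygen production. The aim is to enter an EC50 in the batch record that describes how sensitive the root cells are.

An EC50 from simply adding CO8 can make the cells seem less sensitive than they are, because root chitinases consume roughly half the dose within 10 minutes.

1. Rest segments in water overnight so that the wound response subsides.
2. Incubate half the wells for 30 minutes in fully dissolved 1 mM acetazolamide to inhibit chitinases. Give the others matching solvent, ideally 0.1% DMSO, at equal pH.
3. Switch to 200 µL of CO8, 20 µM luminol and 10 µg/mL horseradish peroxidase, **retaining 1 mM acetazolamide in the treated wells**. Enzyme secretion continues, and preserving CO8 during exposure is what strengthens the burst.
4. Start a 40-minute reading immediately, because the response comes early.
5. Fit the two series separately after subtracting their respective no-CO8 blanks, since baselines and maxima may differ. Record both EC50 values as apparent, because protection is partial. There is no established size for the gap between them.
6. Check the inhibitor against flg22 responses and tissue-free peroxide luminescence, since it may affect more than CO8 survival.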